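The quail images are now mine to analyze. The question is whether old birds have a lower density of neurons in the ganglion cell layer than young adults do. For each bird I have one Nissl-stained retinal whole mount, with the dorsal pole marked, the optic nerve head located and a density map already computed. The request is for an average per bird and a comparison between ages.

What would each average cover? These neurons thin out toward the margin, which is also where tissue gets left behind during dissection. A ragged mount will therefore read denser, with fewer cells overall, than it would have intact. If old retinas tear more easily, I could miss a real decline. I have no evidence that they do, so I'll check.

The essential thing is to average over identical anatomy. I'll express pixels, at one scale, as distance from the center of the nerve head and angle from dorsal. To keep scattered relief cuts from eating up the overlap, I'll split each map into narrow rings, sort by angle, remove the empty cut pixels and unroll each ring as a centered row. Folds and holes stay as blanks. Then I'll superimpose all the birds and average each map only where every bird has tissue.

For the check, the union of the masks minus each mount estimates missing area, which I can compare by age. I must inspect the margins too, because eye size and shrinkage also change area. I'll present full and restricted averages, noting that the latter omit the outer retina.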